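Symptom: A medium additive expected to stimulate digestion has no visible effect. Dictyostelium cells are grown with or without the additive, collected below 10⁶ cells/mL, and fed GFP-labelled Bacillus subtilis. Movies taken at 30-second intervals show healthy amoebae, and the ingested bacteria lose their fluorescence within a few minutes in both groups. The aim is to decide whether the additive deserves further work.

Possible cause: Untreated cells finish in so few frames that further acceleration barely registers.

Remedy: Lengthen the untreated baseline before rejecting the additive. Crowded growth can slow destruction of Klebsiella severalfold, but you must verify this for Bacillus. Film untreated cells harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. Select the lowest density where half the bacteria remain fluorescent for 15–20 minutes and amoebae move and feed normally. Retest with both groups matched at that density, because unequal crowding can imitate stimulation. A benefit found there may not extend to sparse cultures.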